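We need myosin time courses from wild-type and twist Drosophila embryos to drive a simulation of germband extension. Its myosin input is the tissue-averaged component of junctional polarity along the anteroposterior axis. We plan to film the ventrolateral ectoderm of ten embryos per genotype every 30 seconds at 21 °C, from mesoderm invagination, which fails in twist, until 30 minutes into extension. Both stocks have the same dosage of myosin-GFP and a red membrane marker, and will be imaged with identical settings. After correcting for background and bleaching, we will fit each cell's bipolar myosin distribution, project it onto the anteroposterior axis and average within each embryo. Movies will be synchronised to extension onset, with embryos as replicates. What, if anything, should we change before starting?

The simulation takes the tissue-averaged component of junctional polarity along the anteroposterior axis, so I first ask whether the analysis delivers that quantity. Fitting a bipolar distribution to each cell, projecting it and then averaging does. Projection would hide the difference between weaker polarity and poorly aligned polarity, but both reduce the component the model uses, so that loss of information is harmless here.

Could the genotypes differ for purely optical reasons? Reporter dosage and settings are matched, and background and bleaching are corrected, which covers the obvious routes. The membrane marker allows cell outlines to be drawn independently of myosin. Mesoderm invagination stretches neighbouring wild-type cells, but any resulting change in junctional myosin is part of what the simulation should receive.

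Timing looks more awkward, because twist embryos lack the event that starts the filming. However, the movies are aligned to extension onset, which both genotypes have, and the end of cellularisation is a visible cue for starting either recording. Early extension may be slower in twist and its onset less sharp, but I expect that uncertainty to be small against a 30-minute time course. Frames every 30 seconds at 21 °C should comfortably resolve polarity that builds over minutes.

Only about a quarter of embryos from a balanced stock will be homozygous, though failed invagination identifies them in the movies, so this mainly costs microscope time. Ten per genotype is reasonable, and treating embryos as replicates avoids inflating the sample with correlated cells.

That leaves the identity of the cells being averaged. In twist, ventral cells that would have been internalised stay at the surface, and the ectoderm is not drawn ventrally in the same way. A fixed image window could therefore include different populations, diluting the mutant's polarity.

I would go ahead with the design as it stands. My only precaution would be to define the analysed ectoderm by tracking cells back from late frames, excluding mesectoderm and uninvaginated ventral cells by the same rule throughout. That needs no additional embryos or reagents, and I am quite confident that the resulting time courses will be suitable inputs for the model.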